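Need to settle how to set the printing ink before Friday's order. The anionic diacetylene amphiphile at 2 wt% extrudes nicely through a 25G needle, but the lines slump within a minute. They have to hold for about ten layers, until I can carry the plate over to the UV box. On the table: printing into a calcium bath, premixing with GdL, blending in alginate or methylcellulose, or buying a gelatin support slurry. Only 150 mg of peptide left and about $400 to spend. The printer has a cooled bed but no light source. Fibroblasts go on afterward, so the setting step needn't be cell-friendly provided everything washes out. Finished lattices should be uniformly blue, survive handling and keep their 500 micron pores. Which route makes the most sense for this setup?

I'd print into a calcium bath. It sets anionic amphiphiles within seconds, transmits 254 nm light and leaves no added polymer to wash out. You can also test it before Friday with 200 µL of your roughly 7.5 mL of ink. Start with the ink at pH 7, and check that it blues as well with calcium as without.

Start with 20 mM CaCl2 in water, just deep enough to cover the lattice, over polylysine-coated glass to anchor the first layer. Try 5 mm/s, a layer height around 70 to 80% of strand width, and a purge line before each print. If the needle clogs or layers won't fuse, drop to 5 to 10 mM. If lines spread, go toward 50 mM.

Afterward, harden in 50 mM calcium for 15 minutes, drain to a thin film and irradiate uncovered in 30 second steps. Do both faces and cut one lattice open, since the outer material shades the core. Stop before it turns purple, then rinse in calcium-containing saline and medium, as PBS precipitates calcium.

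Buy the gelatin slurry only if ten layers still sag or separate. Use it with about 10 mM calcium on your cooled bed, but expect it to scatter UV, and check that the blue survives release at 37 °C. GdL keeps gelling inside the syringe, and acidifying can weaken polymerization, probably by shifting the diacetylenes out of their reactive packing. Alginate stays in the lattice and methylcellulose can weaken it as it leaches.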